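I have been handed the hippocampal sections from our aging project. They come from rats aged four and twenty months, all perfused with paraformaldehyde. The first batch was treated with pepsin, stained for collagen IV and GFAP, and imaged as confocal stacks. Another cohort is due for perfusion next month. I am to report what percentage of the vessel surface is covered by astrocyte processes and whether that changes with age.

In perfusion-fixed adult rat brain, the segments most heavily wrapped in GFAP often show little or no collagen IV, even after pepsin. My mask would therefore drop the best-covered vessels and read low, perhaps unequally at the two ages. The evidence is thin and qualitative, so I should check our own tissue.

Next month's cohort needs an independent vessel label. I will pilot a cold-perfused fluorescent dextran–acrylamide cast, confirming that it survives processing, runs through GFAP-dense stretches, and leaves GFAP looking as it does after conventional fixation. I am wary of tomato lectin, which can miss vessels in mice, and fluorescent gelatin, which can reduce their GFAP-positive area.

I will build surfaces from the cast alone and fix one contact distance from its offset to clearly apposed processes. Each rat's coverage is 100 × surface within that distance of GFAP / total surface. Repeating this on collagen-positive segments will estimate the bias at each age.

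The existing stacks can only give coverage of collagen-positive segments, and I will label them accordingly.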